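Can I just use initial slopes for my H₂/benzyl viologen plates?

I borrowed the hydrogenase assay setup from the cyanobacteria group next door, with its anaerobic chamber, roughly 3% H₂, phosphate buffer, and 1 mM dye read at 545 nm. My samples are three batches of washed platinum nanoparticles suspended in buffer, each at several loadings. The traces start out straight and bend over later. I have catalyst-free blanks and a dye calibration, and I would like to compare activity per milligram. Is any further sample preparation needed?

Yes, use the initial slopes, and keep your preparation as it is.

Your neighbours may need extra steps because they measure an enzyme in crude cell extract. Hydrogenase in that mixture can lose activity early despite the chamber, so it is worth desalting the extract anoxically and supplying about 2.5 mM reduced glutathione before trusting the rates.

Your catalyst is washed platinum. It brings no cell metabolites with it and has no enzyme active site to reactivate. Thiols also bind strongly to platinum, so glutathione would probably poison the surface you are trying to measure.

Fit the straight early section and subtract the blank. Divide the slope per minute by your absorbance per mM, multiply by the well volume in mL, and halve the answer because one H₂ reduces two dye molecules. Dividing by mg platinum gives µmol H₂/min/mg.

As with any catalyst consuming a dissolved gas, use loadings where rate is proportional to the amount added, so that hydrogen delivery is not setting the pace. Later curvature is expected as dissolved H₂ runs low, the dye approaches equilibrium, or the reader leaves its linear range.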